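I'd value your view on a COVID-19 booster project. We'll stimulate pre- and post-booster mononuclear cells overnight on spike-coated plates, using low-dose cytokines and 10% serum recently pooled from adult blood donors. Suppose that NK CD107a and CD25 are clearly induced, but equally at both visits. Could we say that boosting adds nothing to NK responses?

Part of the immunity in your wells is borrowed, and it's the same at each visit. Readouts that run on a borrowed supply tend to reflect the supplier more than the subject.

Most blood donors now carry anti-spike IgG, so you might understate the booster's effect. With influenza, pooled serum can sustain both markers and leave little change after vaccination, and CD25 follows IgG and type I interferon without detectably needing IL-2. Reports are inconsistent even there, so treat this as a possibility to test.

Deplete part of your serum lot with protein G, confirm by spike ELISA, and run it beside the intact portion. Lower CD107a and CD25 would implicate IgG. On coated plates IgG can drive IFN-γ too, so check that it survives depletion before using it for cellular change, split by cytomegalovirus status. Then assess antibody effects through CD107a, putting each participant's paired plasma on the same baseline cells and analysing each booster type separately.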